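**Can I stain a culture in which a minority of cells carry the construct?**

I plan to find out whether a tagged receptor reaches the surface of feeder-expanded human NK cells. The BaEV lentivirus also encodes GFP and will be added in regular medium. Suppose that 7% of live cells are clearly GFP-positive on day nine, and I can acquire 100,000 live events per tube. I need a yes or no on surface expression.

Yes, this culture is suitable. A low transduced fraction causes trouble when you need a large number of modified cells, or must stretch a small vector supply. The remedy then is a 24-hour transduction in medium brought to 3 centipoise with methylcellulose, which improves BaEV delivery to expanded NK cells in small cultures far more than a fivefold increase in vector does.

Your question, however, is answered inside the GFP-positive gate. At 7% of 100,000 events, that gate will hold about 7,000 cells, which is ample for seeing whether they display the tag. The GFP-negative cells also provide a useful reference in the same tube.

Transduce in regular medium as planned. On day nine, stain intact, unpermeabilised cells with an antibody to the extracellular tag or receptor, together with a viability dye and your usual staining controls. Gate on live single cells, separate them by GFP, and report surface expression if the GFP-positive population stains clearly above background.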